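Can identical treatment be unfair? Neuroscientists look for a doughnut-shaped pattern in the activity of the brain's navigation cells. Analysing only the busiest moments favours real recordings over simple simulations, while sampling at random favours the simulations, probably because busy moments mean reliable rhythm in one and noise in the other.

Plant breeders meet something similar when raising eggplant embryos from immature pollen. Certain lines produce only disorganised tissue on the standard medium, but form embryos on a different one. Nobody knows which ingredient matters. In both fields, a common setting happens to suit one contender.

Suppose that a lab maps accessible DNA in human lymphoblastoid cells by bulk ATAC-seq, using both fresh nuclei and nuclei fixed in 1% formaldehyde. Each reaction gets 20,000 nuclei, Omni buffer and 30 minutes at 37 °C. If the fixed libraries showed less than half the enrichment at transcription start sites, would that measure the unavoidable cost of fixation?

The contenders are the two preparations, and the reaction temperature, like the sampling rule or medium, suits one of them. The lab would overstate the cost.

Raising the temperature to 55 °C lowers enrichment in fresh nuclei but increases it roughly 1.5-fold in fixed ones. Crosslinks may protect against heat, though that is untested. Unlike the neuroscience ranking, this one narrows without flipping. The lab should run both preparations at both temperatures, and compare each at its better one. For promoter work on fixed nuclei, it should then use 55 °C for 30 minutes, accepting more mitochondrial reads and slightly thinner enhancer coverage.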